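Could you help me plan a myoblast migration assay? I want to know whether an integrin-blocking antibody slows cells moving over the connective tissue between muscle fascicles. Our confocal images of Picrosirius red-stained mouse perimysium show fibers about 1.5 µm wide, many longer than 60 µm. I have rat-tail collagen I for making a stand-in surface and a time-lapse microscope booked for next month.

Build the bundles first, because ordinary gels are too fine and setting them at 4 °C is unlikely to close the gap. Crowd the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, roughly 200 mg/mL. Larger PEG at equal occupancy gives shorter, thinner fibers.

Mix neutralized 2.25 mg/mL collagen 1:1 with 400 mg/mL PEG in PBS, incubate for one hour at 37 °C, and wash twice. The dose is approximate, so confirm fiber dimensions against your images. Then compare antibody and isotype control on identical gels.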